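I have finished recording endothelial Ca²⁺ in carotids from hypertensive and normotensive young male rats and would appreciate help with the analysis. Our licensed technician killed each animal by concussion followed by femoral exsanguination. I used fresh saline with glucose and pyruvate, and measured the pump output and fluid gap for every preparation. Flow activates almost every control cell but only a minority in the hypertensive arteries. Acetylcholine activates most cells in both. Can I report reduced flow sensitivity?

Yes, provided the ordinary animal-level comparison supports it. This pattern would need another look if the rats had been killed with pentobarbital, because some formulations, notably Pentoject, can suppress carotid flow responses through washing while leaving acetylcholine responses intact. Your technician used a physical method, so there is no barbiturate effect to investigate and no need for extra animals.

Go ahead with the recordings you have.

1. Confirm that shear was comparable between groups using 6ηQ/(wh²). Enter viscosity η in poise, flow Q in cm³/s, and channel width w and fluid gap h in cm to obtain dyn/cm².
2. Apply one response threshold to all recordings, with the group labels hidden.
3. Work out each rat's percentage of responding cells, separately for flow and acetylcholine. Cells from one animal are not independent replicates.
4. Plot those values and estimate the difference between groups, with its confidence interval.

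If the difference holds, report a reduced Ca²⁺ response at the shear you tested. The acetylcholine responses argue against gross damage or poor dye loading, and your controls show that the flow stimulus works.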